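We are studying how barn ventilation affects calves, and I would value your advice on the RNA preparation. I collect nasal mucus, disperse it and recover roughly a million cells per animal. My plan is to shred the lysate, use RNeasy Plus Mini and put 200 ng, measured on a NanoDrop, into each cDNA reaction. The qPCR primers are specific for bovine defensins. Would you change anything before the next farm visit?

Yes, replace shredding with bead disruption. Nasal bacteria probably withstand the buffer, so their DNA can evade removal and count towards your 200 ng, whatever your primers. Rescue by repeated DNase digestion harms RNA.

Give each pellet 350–600 µL of RLT Plus and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin for 1 minute at 12,000 × g, then take the supernatant through the gDNA eliminator and purification, skipping DNase.

Calf mucus needs validation, so test split samples, with and without beads, by universal bacterial PCR without reverse transcription. Include a water control.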